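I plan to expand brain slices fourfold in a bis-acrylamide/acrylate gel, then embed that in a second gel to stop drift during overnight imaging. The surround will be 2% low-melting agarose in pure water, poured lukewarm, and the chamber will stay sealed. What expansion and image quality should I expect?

Expect about the fourfold expansion and image quality you had before mounting.

Setting one matrix around another does raise the question of whether unused reactive groups will link them. A bis gel carries leftover vinyl groups, and a second acrylamide gel can incorporate these as it grows, which probably hinders later swelling. Iterative protocols can forestall this with APS and TEMED in monomer-free water.

That linkage requires radical polymerization, however. Agarose sets on cooling, as existing chains associate physically, so it supplies neither radicals nor growing chains. Making it in pure water also avoids shrinkage from salt.

You have nothing to quench for. Pour the agarose, let it set, seal the chamber, and measure your expansion factor in the usual way.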